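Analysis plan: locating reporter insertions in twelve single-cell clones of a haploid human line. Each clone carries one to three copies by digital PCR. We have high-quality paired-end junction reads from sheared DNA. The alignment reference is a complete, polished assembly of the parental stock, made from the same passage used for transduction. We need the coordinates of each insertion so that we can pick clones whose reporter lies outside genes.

We will use the standard BLAT workflow with a 95% whole-read identity cutoff. That cutoff becomes a hazard when the DNA beside an insertion disagrees with the reference, because the site's reads all share the disagreement and fail together. Here the reference was assembled from the very cells that were transduced. Correctly placed reads should differ from it by little more than scattered sequencing errors, which the cutoff tolerates. Loosening it would add noise and running time without an expected benefit.

The analysis will proceed as follows.

1. We will assign read pairs to clones by sample index and retain those containing the expected vector end.
2. We will trim vector, linker and low-quality bases so that only genomic sequence contributes to the identity score.
3. We will align the reads to the parental assembly with BLAT and keep alignments with at least 95% identity.
4. We will require the alignment to begin at the vector junction, and the mates to face each other on one chromosome at a distance consistent with the library size.
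5. We will list reads with several equally good placements separately, without assigning them a coordinate.
6. We will merge junction positions within about seven bases and take the best-supported position as the site.
7. We will count distinct shear lengths to separate well-supported sites from background. Such counts understate dominant clones in mixtures, but we need only coordinates and will not estimate population shares.
8. We will compare each clone's number of major sites with its digital PCR copy number, and review any discrepancy before using that clone.
9. We will intersect the sites with the assembly's gene annotation and confirm the chosen insertions by junction PCR.

The final table will give each clone's copy number, insertion coordinates, orientations and nearest genes. Clones with every copy located outside a gene will go forward.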